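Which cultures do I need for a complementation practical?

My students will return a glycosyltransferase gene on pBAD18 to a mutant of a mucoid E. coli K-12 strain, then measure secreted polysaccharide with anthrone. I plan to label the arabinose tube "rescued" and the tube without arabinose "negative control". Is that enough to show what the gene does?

Make the empty-vector mutant your negative control, and treat both tubes as tests: zero and 0.2% (w/v) arabinose, neither containing glucose. Your labels could otherwise be backwards. For Erwinia amylovora EAMY_2231, the one established example, the uninduced plasmid restores secretion and induction hides that rescue.

Try your gene before class. Should induction rescue badly, induce the parent carrying either gene or empty vector. Less growth or less polysaccharide per cell density with the gene reveals harm from induction. Have students score both tubes and count repeatable rescue in either as complementation.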